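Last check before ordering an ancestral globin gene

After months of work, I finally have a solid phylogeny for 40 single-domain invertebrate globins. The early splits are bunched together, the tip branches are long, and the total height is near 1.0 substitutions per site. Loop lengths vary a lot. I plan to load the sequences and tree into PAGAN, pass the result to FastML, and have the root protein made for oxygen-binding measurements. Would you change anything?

Best answer: Giving PAGAN your best tree is the natural move, but with globins this divergent and gappy it can improve younger ancestors at the root's expense. I would switch to `mafft --localpair --maxiterate 1000` (L-INS-i), which generally does better at that depth. Get a second opinion from PRANK, where supplying your phylogeny actually helps. Send both alignments to FastML uncut, with your tree, and regard mismatching positions as doubtful. An oversized globin suggests that equivalent residues were left in separate columns. These preferences are simulation-based, so try both pipelines on simulated globins if the choice is close.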